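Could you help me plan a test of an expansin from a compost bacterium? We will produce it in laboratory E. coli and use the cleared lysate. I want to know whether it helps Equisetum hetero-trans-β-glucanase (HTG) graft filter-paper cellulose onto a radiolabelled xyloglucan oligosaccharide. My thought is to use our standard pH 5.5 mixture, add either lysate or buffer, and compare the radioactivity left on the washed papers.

The most important change is to test at pH 4.5, 5.5 and 6.5 in your first run. With the expansin EXLX1, stimulation of HTG in vitro is greatest at 4.5, moderate at 6–6.8 and insignificant at 5.5, the enzyme's own optimum. Your protein may not share that dip, but two more buffers are cheap compared with discarding a useful expansin.

1. Prepare empty-vector lysate alongside the expansin lysate, and dilute the two identically. Use this as your control, since buffer cannot stand in for the other E. coli components.
2. Make three succinate stocks, adjusting each until a complete mock reaction reads the intended pH.
3. Run a short time course to select an HTG dose and duration that give linear product formation at all three values.
4. Set out eighteen 20 mg papers, enough for both lysates in triplicate at each pH, plus papers for inactivated-HTG blanks. Use alkali-pretreated paper throughout if you want a much stronger signal.
5. Wet each with 20 µL of the appropriate lysate diluted in phosphate-buffered saline. Start with about 0.4 µg expansin per treated paper, the amount used for EXLX1.
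6. Start the reaction with 10 µL containing HTG, 1 kBq labelled oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate. Keep at 22°C for the selected time, no more than 24 hours, then add formic acid to stop it.
7. Wash in 6 M NaOH, first for 12 hours at 20°C and then for one hour at 100°C. This requires alkali-resistant vessels and face protection.
8. Leave under running water overnight, then dry, count and subtract the blanks.
9. Compare the lysates within each pH, giving the difference as well as the ratio, because weak control activity inflates ratios.

If the expansin lysate wins clearly at any pH, continue your work at that pH. If it wins at none, record no enhancement at this dose from 4.5 to 6.5.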